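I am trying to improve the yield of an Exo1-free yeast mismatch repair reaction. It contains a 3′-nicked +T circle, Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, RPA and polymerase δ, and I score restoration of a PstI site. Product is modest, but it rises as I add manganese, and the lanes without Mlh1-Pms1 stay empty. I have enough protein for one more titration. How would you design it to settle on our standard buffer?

Your signal rises with manganese, which stimulates Mlh1-Pms1 nicking, and with this substrate extra nicking can yield extra product without any repair. PstI efficiently cuts the shorter strand of a site that still holds the T. An incision in the T-bearing strand within about five nucleotides then usually severs the molecule. Your empty lanes cannot exclude this, because they lack those incisions. Only a small share of the DNA is affected, but at modest yields that could determine which buffer wins.

1. Before spending repair proteins, treat covalently closed, supercoiled +T substrate with PstI alone. Nicked circles indicate single-strand cutting. Confirm breakage using oligonucleotide heteroduplexes nicked beside the insertion.
2. If the mispair is negotiable, consider C-C, which is much less susceptible, though not immune.
3. Most importantly, run two tubes at every manganese concentration, one complete and one with storage buffer replacing the polymerase. Draw both from one mix containing DNA, nucleotides, metals and all the other proteins, Msh2-Msh6 included. A single blank will not do, because background may climb with manganese.
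4. Cut with PstI and your linearizing enzyme. Score each lane as 100 × fragments / (fragments + full-length linear DNA).
5. Pick the buffer with the largest difference between paired tubes, and record both readings. Treat near ties cautiously, since some molecules that break in the blank may be properly repaired when polymerase is available.
6. At the highest manganese concentration, add a polymerase-free tube made with endonuclease-dead Mlh1-Pms1. Bands caused by nicking should be absent.
7. In the likeliest buffer, include a complete reaction with the mispair-binding mutant Msh2-Msh6(F337A). Repair that depends on recognition should be lost.

Avoid subtracting a reaction with no Msh2-Msh6. Polymerase δ can regenerate the site by strand displacement, and Msh2-Msh6 can limit this by binding PCNA, so its absence may overstate background. Your 3′ nick reduces that route, and F337A preserves the restraint.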